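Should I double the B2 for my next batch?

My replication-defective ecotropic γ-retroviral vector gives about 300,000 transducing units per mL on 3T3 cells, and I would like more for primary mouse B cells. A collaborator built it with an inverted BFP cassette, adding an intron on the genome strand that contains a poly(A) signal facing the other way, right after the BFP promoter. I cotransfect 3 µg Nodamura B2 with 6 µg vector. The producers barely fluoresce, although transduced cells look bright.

Best answer: An inverted cassette generates long double-stranded RNA only if its transcript extends far enough to overlap the genome substantially. Your collaborator's poly(A) signal cuts that transcript short. Dim producers suggest that termination works, while bright targets suggest that the intron is removed before packaging.

Doubling B2 would thus treat a problem you have already solved, and even your present dose may be holding the titer down. Try zero instead.

On three separate days, prepare your current mix alongside one in which 3 µg of empty plasmid replaces B2. Dilute each harvest until fewer than 20% of targets turn blue. Multiply that fraction by the number of cells plated, divide by the milliliters applied, and compare within each day. I expect the B2-free mix to win, but the supporting data are sparse, so let your own pairs tell you the margin.

Should both remain poor, check whether the backbone retains a splice donor and acceptor around its packaging signal. These may missplice with the added intron, in which case you should move the cassette to a backbone lacking them.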